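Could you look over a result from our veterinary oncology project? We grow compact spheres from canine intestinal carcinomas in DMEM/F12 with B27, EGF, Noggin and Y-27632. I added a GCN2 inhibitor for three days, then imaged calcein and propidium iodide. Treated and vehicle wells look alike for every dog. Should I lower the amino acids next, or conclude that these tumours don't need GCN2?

Test the Y-27632 first. It is there to keep cells alive, and it can erase the core death that GCN2 inhibition causes. Lowering amino acids would leave it in place, and compact spheres already deprive their centres in rich medium. The evidence is thin, comes from human colon tumours and varies between labs, so check it in your dogs' cultures.

Form spheres for about three days, wash them, and give vehicle or inhibitor, each with and without Y-27632. Make sure withdrawal leaves them healthy and similar in size and compaction. At 72 hours, score core and rim propidium iodide as integrated density − (object area × mean background), comparing each drug arm with its own vehicle. Killing seen only after withdrawal indicates masking. Confirm apoptosis with cleaved caspase-3.

The response appears to need functional TP53, so genotype the tumours and include responsive wild-type spheroids. If yours stay negative, check that the compound blocks starvation-induced ATF4 in canine cells. Keep glutamine restriction exploratory, since labs disagree on whether GCN2 inhibition then kills or protects.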